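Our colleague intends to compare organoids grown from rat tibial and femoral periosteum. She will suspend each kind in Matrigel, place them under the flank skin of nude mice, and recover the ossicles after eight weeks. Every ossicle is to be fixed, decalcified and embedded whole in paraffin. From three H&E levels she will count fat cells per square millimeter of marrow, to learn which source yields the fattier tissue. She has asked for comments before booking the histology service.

Split each fixed ossicle before it goes to the service, and hold one piece for frozen sections without letting it touch alcohol or xylene. Paraffin processing removes lipid permanently, so this cannot be put right later.

She needs that piece because this type of graft develops clear vacuoles that pass for fat cells on H&E yet stain for neither perilipin nor neutral lipid. Her count could end up ranking the two sources by empty spaces. They are probably remnants of Matrigel, though that is only an inference, and lipid escaping detection has not been excluded.

She should take fatty marrow through exactly the same handling, then stain neighboring sections of graft and control with Oil Red O and an anti-perilipin antibody that binds both rat and mouse. Double positives are adipocytes. Lipid without a rim suggests oil cysts or fat necrosis, and double negatives beside a good control are non-adipocytic spaces. Rims without lipid, or a failed control, mean checking the processing and staining again.

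I would approve the plan with these additions and compare only the confirmed counts.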